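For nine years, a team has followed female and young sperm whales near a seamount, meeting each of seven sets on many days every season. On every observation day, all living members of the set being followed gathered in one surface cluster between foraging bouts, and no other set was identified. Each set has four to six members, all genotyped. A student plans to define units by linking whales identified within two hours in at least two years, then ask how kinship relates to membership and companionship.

**1. Each set gathered in full, without outsiders, on every observation day. What does that mean for the plan?**

It means the usual rule is appropriate. Accumulating links becomes misleading when separate units gradually merge, or when matrilines that often live apart meet enough to be joined. Both require subsets that spend days away from each other. Here, frequent sightings show complete sets from the first season onward, so there is no merger to date or subdivision to untangle. The student should apply the rule as planned, without consulting genotypes, and accept the resulting units.

**2. How should she test whether unit mates are kin?**

She should build one matrix of pairwise relatedness and another containing 1 for pairs in the same unit and 0 otherwise. She then correlates them, shuffles whale identities in one matrix thousands of times, moving rows and columns together, and compares the observed correlation with the shuffled values. Mean relatedness within and between units should accompany the test.

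**3. How should she test whether closer relatives are closer companions?**

All adult females are genotyped, so every unit qualifies. For each pair, she divides the periods spent in the same cluster by the periods in which both whales were identified, treating zero denominators as missing. She omits pairs of mothers and their dependent calves but keeps those calves' other pairs. She then tests the correlation with relatedness by permutation within each unit.

Both two-hour and daily periods are normally used. Here every daily value is 1, so only the two-hour values can reveal preferences. If a correlation appears, she can compare the preferred partnerships with genetic mother-offspring clusters to see whether they follow matrilines. Units this small offer little power, so a nonsignificant result would not show that kinship is irrelevant.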